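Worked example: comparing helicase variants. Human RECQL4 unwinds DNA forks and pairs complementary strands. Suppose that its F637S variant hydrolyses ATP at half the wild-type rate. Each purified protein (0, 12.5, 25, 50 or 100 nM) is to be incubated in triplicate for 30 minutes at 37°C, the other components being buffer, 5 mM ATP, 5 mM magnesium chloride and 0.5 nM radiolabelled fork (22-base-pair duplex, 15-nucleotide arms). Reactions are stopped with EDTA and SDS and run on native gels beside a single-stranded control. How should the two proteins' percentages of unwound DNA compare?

RECQL4 uses ATP hydrolysis to move along DNA and separate the strands. The 5 mM ATP, with equimolar magnesium, is ample, and even the lowest protein concentration is a 25-fold excess over the fork. The signal therefore depends on how often a bound enzyme gets through all 22 base pairs before letting go. A motor that turns over ATP at half the rate should complete fewer such events in 30 minutes.

RECQL4 also pairs strands, and there is no unlabelled trap strand, so could reannealing erase the comparison? It would have to re-form the fork almost as soon as it was opened. The duplex is short, and the released strands are at 0.5 nM or less, where spontaneous pairing takes roughly tens of minutes to hours. Protein-assisted pairing is faster and may flatten the curves at the highest concentrations. However, both proteins face this back reaction, and nothing given suggests that the variant anneals less well. With similar annealing, the slower motor still leaves less single-stranded product. EDTA and SDS then halt both enzyme activities before electrophoresis.

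For each lane, the percentage unwound is 100 times the single-stranded signal divided by the sum of the single-stranded and fork signals, corrected for the zero-protein background. If unwinding tracks hydrolysis, the variant will give roughly half the wild-type value while conversion is low. The ratio narrows as substrate is used up. For illustration, in a simple first-order reaction, 20% for wild type corresponds to about 11% for the variant, and 60% to about 37%. The exact gap also depends on how efficiently each protein couples hydrolysis to movement.

F637S should therefore unwind a smaller percentage of the fork than wild type at matched concentrations, with both rising from background as protein is added and the clearest difference appearing before the wild-type curve levels off.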